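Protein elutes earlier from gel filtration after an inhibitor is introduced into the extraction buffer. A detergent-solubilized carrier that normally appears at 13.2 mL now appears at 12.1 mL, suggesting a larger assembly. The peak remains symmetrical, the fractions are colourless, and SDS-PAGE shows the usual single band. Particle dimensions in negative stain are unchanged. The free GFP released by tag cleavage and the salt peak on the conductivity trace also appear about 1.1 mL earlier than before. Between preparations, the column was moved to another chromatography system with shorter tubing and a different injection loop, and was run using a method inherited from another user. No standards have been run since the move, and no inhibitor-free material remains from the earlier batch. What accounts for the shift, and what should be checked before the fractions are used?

The shift almost certainly comes from the change of chromatography system. Free GFP and salt moved by the same 1.1 mL as your carrier, and an inhibitor-induced assembly could not move either. The spacing between peaks is unchanged, which agrees with the negative stain in giving no evidence of a larger particle.

Shorter tubing and a different loop both alter the apparent elution volume, but narrow tubing rarely holds a whole millilitre, so look closely at the inherited method too. If it sets zero after the loop has been emptied, whereas yours set zero at the start of injection, every peak will appear early by that volume. Compare the injection marks, loop sizes and sample application volumes in the two run logs.

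The main check before pooling is the delay volume between the UV detector and the fraction collector. If that setting does not match the present tubing, the tubes will be out of register with the trace. Measure A280 or run a gel on individual fractions across the peak, including one or two on either side, and pool by where the protein actually is. Also confirm that the method used the intended buffer inlet, with inhibitor if you meant to maintain it, and stayed within the column's pressure limit. A quick look for a gap above the bed is sensible after a move.

If those are in order, go ahead and use the fractions. You do not need a new inhibitor-free preparation to explain this result. When convenient, run standards with the same loop and method to establish a new calibration, and record the carrier's position relative to free GFP as an internal reference for future runs.

The trace says nothing either way about inhibitor binding. If the compound was present only during extraction, add it back before making grids, and confirm binding separately with a thermal shift or binding assay.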